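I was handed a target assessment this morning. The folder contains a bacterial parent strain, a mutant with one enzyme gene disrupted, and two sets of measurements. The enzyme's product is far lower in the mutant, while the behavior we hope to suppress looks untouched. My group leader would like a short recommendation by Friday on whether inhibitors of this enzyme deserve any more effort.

My first impulse is to say no. But what does the drop prove? It tells me that this gene feeds the bulk pool. A second copy could make hardly any of the total and still run the behavior, and a compound might hit both.

So I need a protein similarity search of this exact strain, including other families that make the product, and I need to know which copy is disrupted. If there is only one enzyme, the negative result is much more convincing.

Otherwise I want a mutant of each, matched for passage and phase variant, with product and behavior scored separately. I must not discard one for having normal product, or favor the most active enzyme. If none changes the behavior, I need a combined mutant.

Then I'll treat all strains with vehicle or an inhibitor verified on every isoform. The right mutant should look like the treated parent and respond no further, while staying above the assay's floor.

Labs have had mixed results with this, so I'll check any lead with an independent allele. Friday's answer may be "undecided."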